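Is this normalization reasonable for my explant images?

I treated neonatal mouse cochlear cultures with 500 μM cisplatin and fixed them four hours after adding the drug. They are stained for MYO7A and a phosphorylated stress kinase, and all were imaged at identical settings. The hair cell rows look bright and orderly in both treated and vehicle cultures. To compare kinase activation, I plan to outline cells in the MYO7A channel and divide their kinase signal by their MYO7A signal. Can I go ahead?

Using MYO7A to outline and normalize is standard, and it misleads when treatment dims MYO7A itself. A full day in 500 μM cisplatin can do that to intact hair cells, probably through reduced protein synthesis, and they must then be identified by phalloidin and nuclear shape.

You fixed at four hours, however, when MYO7A is still stable at this dose, so go ahead. Draw your outlines, subtract background from both channels, and make the routine check that the reference intensity matches between groups. Then divide kinase by MYO7A and average per explant.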